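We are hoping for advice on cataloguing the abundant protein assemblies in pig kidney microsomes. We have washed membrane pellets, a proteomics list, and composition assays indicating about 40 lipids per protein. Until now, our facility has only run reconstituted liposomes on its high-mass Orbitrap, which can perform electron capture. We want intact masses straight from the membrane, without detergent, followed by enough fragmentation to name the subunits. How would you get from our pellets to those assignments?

Your figure of 40 lipids per protein is what should decide the spray solution. Reconstituted liposomes can reach 1,000, which explains their reliance on strong superchargers such as glycerol carbonate. You have far less lipid to shed, but your protein-dense vesicles are liable to aggregate during long acquisitions. Use plain glycerol, even if your facility normally removes it, because it raises charge gently while stabilizing membranes.

1. Homogenize the pellets in 500 mM ammonium acetate. Form vesicles by nitrogen cavitation on ice, initially at 750 psi for 20 minutes, which spares them the hot spots of sonication.
2. Measure them by light scattering and adjust the pressure until they are uniformly 100–200 nm.
3. Clean them on a 100 kDa filter. Bring them to about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol, and prepare a glycerol-free control.
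4. Spray at 1.2–1.5 kV from uncoated 4–5 μm tips fitted with platinum wire. Reproduce tip size and placement, because charging depends on the starting droplets, which span roughly 1/20 to 1/14 of the opening.
5. Collect surveys near −160 V desolvation and 300 °C, leaving just 5 V on the collision cell.
6. Run the control without changing anything. Glycerol earns its place if more complexes resolve and the signal holds for an entire acquisition. Assess other percentages the same way.
7. Isolate each complex and apply electron capture with collisional activation, averaging around 2,000 microscans.
8. Eject subunits in separate runs. Verify that product masses and charges sum to the precursor and that expected cofactors remain bound.

Do not skip the control, since the approach rests on narrow bacterial evidence and 5% may not be ideal for kidney. Expect to see mainly abundant proteins with large water-exposed regions. A deeply embedded protein on your proteomics list can be present without ever appearing in these spectra.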